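Two bottles of amylase carry the same activity on their labels. Digest wholemeal flour with each, and one may leave twice as much starch, although the kit controls hardly move. Possibly something in flour hinders certain lots. Use a different bottle for each wheat, and you may be ranking bottles.

Or take fucoidan, a seaweed polysaccharide. A powder sold under that name can show a believable molecular weight while containing none, so another substance's properties get attributed to it. Each time, a reassuring number conceals what differs between supplies.

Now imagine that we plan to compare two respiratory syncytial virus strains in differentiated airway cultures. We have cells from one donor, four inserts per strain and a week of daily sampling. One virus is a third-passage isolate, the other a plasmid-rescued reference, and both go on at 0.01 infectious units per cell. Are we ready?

Our reassuring number is the titer, and our bottles are two stocks with different pasts. Anything the titer overlooks gets charged to the strain. Unlike with fucoidan, confirming identity won't help, because both tubes can hold exactly the right virus.

In influenza, a passaged isolate can lose to a rescued virus at 0.01 and 0.1, yet draw level at 0.001, probably because defective particles obstruct growth when they share cells with intact virus. For our virus this is a suspicion, but we might wrongly call the isolate feeble.

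So we cannot assume that 0.01 is low enough. Run all three doses in one culture batch, at least in triplicate, choosing 0.001 in advance as the deciding comparison. A gap throughout, before the plateau, supports a strain difference. A gap only at higher doses probably comes from the stock, and should vanish with an independent preparation that lacks the interference.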